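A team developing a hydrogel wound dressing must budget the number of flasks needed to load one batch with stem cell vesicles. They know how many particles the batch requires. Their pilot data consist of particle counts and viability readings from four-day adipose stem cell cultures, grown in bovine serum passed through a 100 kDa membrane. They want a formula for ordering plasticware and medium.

Each flask's harvest contains background particles B plus whatever the cells contribute. If q is the number recovered per cell per day, and N is the average cell number over t days, the total is roughly P = B + qNt. A batch requiring D particles therefore takes D/(P − B) = D/(qNt) flasks.

The serum influences both B and N. A 100 kDa membrane lowers B, but it also withholds most protein, growth factors included, so N can lag with no drop in viability, even in 10% serum. At constant q, halving N doubles the order.

Repeat the pilot before budgeting, using polyethylene glycol (PEG) to reach a similar B with several times more protein. Make serum 10% in PEG 6000 by adding a quarter volume of sterile 50% w/v stock. Store it overnight at 4°C, centrifuge at 1,500 × g for 30 minutes, and supply the sterile-filtered supernatant at 5%.

This treatment is not widely validated, so track N against 4% untreated serum. Obtain B from identically handled flasks without cells, then calculate D/(P − B).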